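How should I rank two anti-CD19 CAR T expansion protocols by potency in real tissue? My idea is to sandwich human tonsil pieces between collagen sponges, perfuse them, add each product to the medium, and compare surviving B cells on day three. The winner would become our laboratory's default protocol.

Change the mount first. Sponge-held tonsil loses immune cells and viability without any treatment, so your ranking would rest on targets that are already disappearing.

Set four 3 mm cubes per chamber in 300 µL of 0.5% agarose, poured at 40 °C, which preserves them better. Add each product at 24 hours without removing the gel. Only a small number of CAR T cells get inside, but B cells measurably decline. Harvest 48 hours later, and rank the products by live B cell reduction relative to matched tissue given untransduced T cells.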